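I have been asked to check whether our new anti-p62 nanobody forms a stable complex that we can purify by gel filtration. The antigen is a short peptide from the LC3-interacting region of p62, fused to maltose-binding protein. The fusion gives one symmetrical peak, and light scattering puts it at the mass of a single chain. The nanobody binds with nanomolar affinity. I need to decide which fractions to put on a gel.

With full-length p62, I would also search much later fractions, because a nanobody can break up its oligomers even when it binds far from the PB1 domain. My antigen is already a single chain, however, so it has no assembly to lose. Binding should simply add about 13 kDa. I will run each protein alone, then the mixture with a modest excess of nanobody. I expect the complex slightly ahead of the free fusion, and I will check those fractions for both bands before pooling them.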